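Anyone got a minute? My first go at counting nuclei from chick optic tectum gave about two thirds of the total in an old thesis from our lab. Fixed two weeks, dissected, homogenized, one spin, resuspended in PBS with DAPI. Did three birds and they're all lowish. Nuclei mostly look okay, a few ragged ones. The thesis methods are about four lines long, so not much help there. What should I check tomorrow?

My first bet is that you lost nuclei at the spin, though make sure the thesis counted the same thing. I'd check in this order of likelihood:

- Look for nuclei in the supernatant with DAPI, if you kept it. If there are plenty, spin longer and harder (try 4,000 g for ten minutes), pool the pellets and leave a little liquid above them.
- Compare age, tissue weight and boundaries with the thesis, including one tectum versus both, and whole optic lobe versus tectum alone. Similar nuclei per milligram with lower weights points to dissection or age.
- Look for flecks or clumps, and regrind any in 40 mM sodium citrate with 1% Triton. Nuclei also stick to tubes in plain PBS, so add 0.1% Triton and mix just before loading.
- Recheck the final volume and chamber factor. One large Neubauer square holds 0.1 µL. Let the nuclei settle and focus through the chamber.

A few ragged nuclei are normal, and two weeks' fixation should be enough. If fragments are common, grind more gently.

The most useful single test is to count your next homogenate before spinning, then count the supernatant and resuspended pellet. For totals alone, you can skip the spin altogether. If recovery is good and a labmate gets the same count, your number may well be the right one.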